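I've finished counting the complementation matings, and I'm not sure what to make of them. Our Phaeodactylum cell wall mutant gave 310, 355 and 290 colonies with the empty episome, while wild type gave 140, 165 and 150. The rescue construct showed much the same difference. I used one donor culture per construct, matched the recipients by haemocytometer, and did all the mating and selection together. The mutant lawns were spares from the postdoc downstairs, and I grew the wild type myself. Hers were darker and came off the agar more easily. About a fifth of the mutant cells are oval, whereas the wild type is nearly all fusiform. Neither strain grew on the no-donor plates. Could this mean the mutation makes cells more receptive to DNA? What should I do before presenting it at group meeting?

It could, but you can't yet separate genotype from how the lawns were grown. The roughly twofold difference (318 versus 152) is clear in this experiment, but darker lawns that lift easily suggest a different medium, agar or age, which is my first bet. In particular, 5% LB in ½×L1 growth plates gives denser lawns and can roughly double exconjugants even at matched cell numbers. The oval cells could reflect either growth conditions or the mutation. The rescue result doesn't settle it, because the gene is only expressed after transfer.

1. Ask the postdoc for her recipe (especially any LB), agar, inoculum, lawn age and lighting, and whether your wild type is the mutant's parent.
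2. Grow both strains her way and yours from matched starters, then mate them with one donor culture, ideally on three separate days. If yield follows the growth method, you may have found a better protocol. If the mutant wins under both, the strain matters.
3. Record the oval fraction and plate dilutions without antibiotic after recovery. Ovals clump and are easily undercounted, and better survival can mimic better transfer, so compare exconjugants per viable cell.
4. If the advantage holds, test an independent mutant and an established complemented line, using a second marker.

You can present it now, showing the individual counts as one experiment: "The mutant gave twice as many exconjugants, but the lawns were grown separately, so a matched comparison is next."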